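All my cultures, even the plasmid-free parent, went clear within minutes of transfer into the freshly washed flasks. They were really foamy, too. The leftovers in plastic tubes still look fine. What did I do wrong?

There was almost certainly detergent left in the flasks. It explains the foam and can dissolve cell membranes within minutes. Phage would take longer, and the healthy leftovers point to something the cells met on transfer.

To check, shake some pure water in an unused flask from that wash and look for lasting foam. Then swirl a few mL of medium in another, move it to a plastic tube and add leftover culture, alongside a control with medium that never touched the glass. If only the flask-exposed sample clears, you have your answer. If both do, remake the medium, since its bottle may have gone through the same wash.

Rinse the whole batch five or six times with hot tap water and three times with deionised water, until shaken water no longer foams, then autoclave. Autoclaving alone won't remove detergent. Tell whoever handles the washing, because a failed rinse cycle will affect other people's glassware too.

Discard the cleared cultures and restart from your leftovers, using sterile disposable flasks or loosely capped 50 mL tubes holding about 10 mL if you need to get going today.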